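A materials scientist would naturally assume that a peroxide-free well supplies the background for a peroxide-driven reaction. In gels of silk and tissue matrix it doesn't. Enzyme and peroxide together reduce the matrix's own fluorescence, possibly through oxidation, so the glow from new crosslinks is underestimated.

Brain imagers similarly take resting fluorescence as their baseline. But blood absorbs their light, and when a mouse runs, the image through its skull can brighten without any calcium signal, possibly because vessels constrict.

Both references describe a background that no longer exists once the action starts.

**Worked case**

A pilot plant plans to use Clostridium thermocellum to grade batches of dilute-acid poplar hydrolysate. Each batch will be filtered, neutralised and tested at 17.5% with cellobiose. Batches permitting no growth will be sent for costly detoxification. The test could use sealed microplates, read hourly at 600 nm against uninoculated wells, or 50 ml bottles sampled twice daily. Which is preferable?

The reference again omits the activity being measured. Whenever that activity alters something else visible to the detector, subtraction leaves the alteration in the answer. Hydrolysate colour corresponds to the matrix's glow or the blood, and inoculation to adding peroxide or starting to run. As in the gel, the error is downward, so tolerable batches could be detoxified needlessly. Here, though, the background can be physically separated from the target and measured for every sample.

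Bottles are preferable because they allow this. C. thermocellum can lighten poplar hydrolysate enough to produce negative readings against co-incubated medium, and frequent readings won't distinguish no growth from growth offset by fading. Starting at inoculation, read each sample against water, centrifuge it, and read the clear liquid at the same path length and dilution. Subtract the second value from the first. A rise beyond replicate noise should indicate growth. Verify the correction with washed-pellet protein, especially before condemning a batch.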